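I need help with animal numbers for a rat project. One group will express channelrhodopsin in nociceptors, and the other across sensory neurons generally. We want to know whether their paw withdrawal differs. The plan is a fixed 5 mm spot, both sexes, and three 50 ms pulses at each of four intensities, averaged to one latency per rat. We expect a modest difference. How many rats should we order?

Before calculating that, look at what the expected effect rests on, which is a stimulus that always jumps straight to full strength. Such an onset makes different kinds of cell fire in unison, and may override interactions that would otherwise distinguish one mixture from another.

In mice, nociceptor-targeted and pan-sensory lines can look fairly similar with pulses and separate clearly when light builds slowly. Inhibition by touch fibers is a possible reason, as yet untested. For rats this is only a suspicion, but if it holds, you would order a large cohort to chase a difference that your stimulus had shrunk. Averaging would also discard any difference in how erratic each animal is.

Treat waveform as a factor, and size the study after piloting both kinds. Give a few rats per group your pulses and a linear 15 s ramp, in counterbalanced order. Try a peak that makes the faster group withdraw at around 1–2 s, then hold it constant across groups. Collect at least seven ramps per rat, two minutes or more apart, censoring nonresponses at the cutoff. Calculate each rat's median latency and its SD divided by its mean. If rats behave like mice, ramps should widen the group difference. Base your order on how both measures vary between rats, counting animals as the replicates.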